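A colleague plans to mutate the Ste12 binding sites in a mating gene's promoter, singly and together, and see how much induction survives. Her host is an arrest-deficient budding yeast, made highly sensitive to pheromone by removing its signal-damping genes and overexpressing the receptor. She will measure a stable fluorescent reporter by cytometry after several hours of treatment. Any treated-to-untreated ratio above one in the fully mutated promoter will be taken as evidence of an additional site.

Reporter per cell goes up in pheromone-treated yeast of this kind even when the promoter is constitutive, by as much as three- to fourfold. A promoter stripped of every responsive element could therefore still look induced and send her hunting for a site that does not exist. Deleting STE12 would not resolve this, since the general boost disappears too.

She should add a matched constitutive reporter and a reporter-free strain to each treatment, using the latter to subtract autofluorescence. If the constitutive signal increases, the first correction to attempt is N = fluorescence/side scatter for each cell, followed by N(treated)/N(untreated).

I favour scatter because altered cell size and shape seem the best explanation of the boost. A control that stayed well away from one after division would change my mind about using it, and I would then try dividing each mutant's raw fold change by the control's.

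She should search for another site only if the full mutant still responds after correction and its reporter mRNA rises as well.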